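"This gene was copied, so its enzyme must work." That quick inference can fail in liposome selections, where each enzyme is supposed to make a nucleotide for copying only the gene enclosed with it. Dead genes in nearby liposomes also amplify, probably because the nucleotide crosses the membranes despite its charge.

The broader point is that putting a small molecule inside a compartment doesn't keep it there, and wherever it lands, it gives the same readout.

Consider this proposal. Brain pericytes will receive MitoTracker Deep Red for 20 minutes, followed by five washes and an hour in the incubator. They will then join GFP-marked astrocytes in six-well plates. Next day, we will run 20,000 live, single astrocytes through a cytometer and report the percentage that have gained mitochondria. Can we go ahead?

Ask what has to stay enclosed for that percentage to mean anything. Each pericyte is a producer liposome, the dye is its nucleotide, and the astrocyte's mitochondria are the dead genes, responding to whatever drifts in. Washed pericytes do continue to release dye. We would report too many recipients, however carefully we gated.

Liposome builders can tighten their membranes with cholesterol. With living donors, we instead let the excess escape before the recipients are present, and that calls for about a day. So revise the proposal. Keep the five washes, but stain a day earlier and leave the pericytes attached in dye-free medium at least overnight, ideally for 24 hours. Discard that medium, harvest, and wash twice. Because this timing is supported by microscopy, and a cytometer may see fainter leakage, include donors above a 0.4 µm filter for the full assay. Accept the washout when the astrocytes underneath show almost no extra positives and no shift in median fluorescence.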